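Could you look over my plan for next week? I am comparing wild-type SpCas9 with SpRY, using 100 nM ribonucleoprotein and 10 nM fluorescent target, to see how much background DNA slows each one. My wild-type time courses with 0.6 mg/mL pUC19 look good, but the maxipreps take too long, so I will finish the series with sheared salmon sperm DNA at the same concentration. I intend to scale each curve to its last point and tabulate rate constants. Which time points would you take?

Settle the dose first, because equal masses of these DNAs can inhibit very differently. With that much salmon DNA, SpRY may give no detectable product. Wild-type may level off near one-fifth cleaved with a fast rate close to its plasmid value, so scaling would erase most of the effect.

Measure active enzyme from the endpoint of an equimolar enzyme and target reaction, since only half may work. Then test each DNA separately at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, mixing it with target before adding ribonucleoprotein. Sample from a few seconds to two hours. If nothing appears, reduce the competitor before waiting longer.

Fit the fraction of total target cleaved to Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)), dropping the second term if it is poorly defined. Tabulate freely fitted amplitudes beside the rates, and compare the enzymes in one competitor at a dose where both cut. List flat curves as detection limits.

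The mechanism is unsettled, so confirm with another guide and look for reduced target binding in a gel shift with inactive Cas9.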